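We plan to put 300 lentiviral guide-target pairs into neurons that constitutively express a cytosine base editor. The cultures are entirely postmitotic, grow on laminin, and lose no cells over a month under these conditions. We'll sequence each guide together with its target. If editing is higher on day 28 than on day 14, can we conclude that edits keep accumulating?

Most people would worry about recombination separating guides from targets, but reading both together identifies those mismatches. What catches my eye is the long wait with a potentially burdensome protein, since populations tend to shift towards members that avoid a burden. Sick yeast deletion strains, for example, can become hardier over repeated culture, probably as compensating mutants spread.

In dividing K562 cells with a constitutive cytosine editor, measured editing can drop and replicates part company after about three weeks, possibly because inactive cells overtake the others. There, one confirms a stable period around days 10–17 and pools it.

Such replacement requires unequal birth or unequal death, and your cultures have neither. The population on day 28 is the one you had on day 14. A reproducible rise therefore means continued editing. Compare edited fractions among correctly paired reads, and keep your four-week endpoint.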